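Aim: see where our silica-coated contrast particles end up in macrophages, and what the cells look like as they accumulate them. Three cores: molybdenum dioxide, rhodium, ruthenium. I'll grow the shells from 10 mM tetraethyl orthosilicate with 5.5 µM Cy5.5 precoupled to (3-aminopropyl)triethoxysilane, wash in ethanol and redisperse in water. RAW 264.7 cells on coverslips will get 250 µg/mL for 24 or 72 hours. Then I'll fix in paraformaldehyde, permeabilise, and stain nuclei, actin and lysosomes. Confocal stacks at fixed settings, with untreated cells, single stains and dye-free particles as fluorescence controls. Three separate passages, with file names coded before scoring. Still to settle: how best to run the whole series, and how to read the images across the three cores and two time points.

The label is worth sizing up first, since free cyanines can accumulate in mitochondria and stress cells. Your feed contains about one dye per 1,800 silicon atoms, so 250 µg/mL of particles carries at most roughly 2 µM dye. It is covalently anchored and mostly buried, and washing removes the unbound fraction. Toxicity would require substantial release, while photodamage is irrelevant when you image after fixation. The accompanying aminosilane is likewise too sparse to change the surface much. Your dye-free particles let you confirm this by comparing morphology and cell counts.

The water and medium do more than suspend the particles, because thin silica slowly hydrolyses and exposed molybdenum dioxide can oxidise to soluble molybdate. Acidic lysosomes slow silica dissolution, so I expect the signal to remain mainly particulate over 72 hours, although it reports the shell and cannot prove the core is intact. Use fresh dispersions with the ethanol thoroughly removed.

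Permeabilisation also extracts lipids and can wash out acidotropic dyes. It will not dissolve the particles, so use LAMP1 antibody staining with mild saponin to preserve your lysosomal readout.

I would run the series as planned, with all three cores and both times in parallel within each passage. Seed sparsely enough for 72 hours of growth, include time-matched untreated cells, give dye-free particles the same exposure, and state whether the dose means total particle or core mass. Expect cytoplasmic, often perinuclear puncta, excluded from nuclei and largely within LAMP1-positive compartments, probably more prominent at 72 hours despite dilution by division. Score lysosomal association, cell number, spreading, vacuolation and nuclear condensation. Compare localisation and morphology directly across cores, but normalise intensity to each batch's brightness before comparing uptake. Any changes in the cells can reasonably be attributed to the coated particles rather than their label.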